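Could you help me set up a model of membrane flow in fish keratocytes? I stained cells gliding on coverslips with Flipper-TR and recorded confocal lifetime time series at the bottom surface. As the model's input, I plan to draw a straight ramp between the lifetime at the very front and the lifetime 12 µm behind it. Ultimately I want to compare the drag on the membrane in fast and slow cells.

Joining an edge value to an interior value is the usual shortcut, but it could make your ramp about twice as steep as it should be. Cells on glass have a high-lifetime border 1–2 µm wide, even with actin arrested. The likely source is free membrane entering the optical section, since it reads roughly 0.25 ns above adhered membrane. Your model would attribute that border to drag.

Build the input from the long decline behind it:

1. Use the time series to mark advancing and retracting sectors.
2. Average each sector in 0.5 µm bins of distance d from the nearest edge.
3. Find where the pooled rear profile levels off, trying 2–3 µm first, and remove that width at both ends.
4. Fit τ(d) = a − G·d at each front, out to 10–12 µm, or less if pooled profiles plateau. Fast and slow cells need the same window.

Confirm that rear slopes are near zero, then base the ramp on G. Thin lamellipodia may mix both membranes farther inward, so treat the resulting drag estimates as approximate.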